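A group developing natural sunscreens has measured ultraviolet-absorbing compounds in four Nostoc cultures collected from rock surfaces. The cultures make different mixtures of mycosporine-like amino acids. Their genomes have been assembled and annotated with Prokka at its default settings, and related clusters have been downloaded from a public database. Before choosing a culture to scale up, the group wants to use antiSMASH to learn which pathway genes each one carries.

The detail that matters is "default settings", because it determines which genes reached the annotation files.

Let C be the coding sequences that Prodigal predicts within Prokka. Prokka has already predicted RNAs, and it rejects the subset O that overlaps them, regardless of strand. The reported set is therefore A = C − O. A single doubtful tRNA can put a real enzyme gene into O.

antiSMASH finds genes only in records lacking gene annotations. Given A, it works with A, even when gene finding is requested. A blank could then mean either that the organism lacks the gene or that the gene belongs to O. The procedure follows from separating these possibilities.

First, avoid the subtraction by supplying unannotated DNA:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir nostoc_out nostoc.fna`

Second, since database relatives may have undergone the same subtraction, process their DNA likewise wherever possible, retaining curated names and functions.

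Third, since members of O have no Prokka tags, align the clusters by protein similarity and gene order. Transfer tags afterwards by position and strand, and mark calls unique to either method.

Fourth, since any predictor can miss genes, test remaining blanks with tblastn and examine the space between their neighbours. A lone tRNA in a gene-sized interval suggests membership of O. Prokka's log or a `--cdsrnaolap` rerun can confirm this.

Fifth, judge competing calls. An intact frame with close homologues in the same location supports the protein. An antisense tRNA inside it, with poorly paired stems and better counterparts elsewhere, is suspect.

Finally, record each gene as present, present with an annotation conflict, disrupted, absent or, where the sequence stops short, unresolved.

This reasoning does not tell us how common the loss is, whether the protein works, or whether the tRNA is truly false. Curated annotations, or those verified as complete across these clusters, remain acceptable input.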